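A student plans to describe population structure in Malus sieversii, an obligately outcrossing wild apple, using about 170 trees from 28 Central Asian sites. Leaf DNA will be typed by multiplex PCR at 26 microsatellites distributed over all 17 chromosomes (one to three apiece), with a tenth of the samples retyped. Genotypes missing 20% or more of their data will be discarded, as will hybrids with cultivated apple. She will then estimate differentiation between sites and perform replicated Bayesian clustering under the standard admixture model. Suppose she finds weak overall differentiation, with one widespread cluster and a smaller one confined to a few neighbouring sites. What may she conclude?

She may conclude that the sampled Malus sieversii forms a largely shared gene pool, with most variation lying within sites and a modestly distinct group in one local area.

Weak differentiation means that allele frequencies differ little between sites. That is expected of a long-lived, obligately outcrossing tree whose pollen and seeds are moved by animals, and it is consistent with substantial gene flow, recent common ancestry or both. If the smaller cluster recurs across replicate runs, its confinement to neighbouring sites supports a real geographical pattern, since the standard model does not use sampling locations. Removing hybrids makes cultivated ancestry an unlikely explanation, while retyping and filtering limit the influence of poor genotypes.

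One might wonder whether markers on the same chromosome count the same information twice, because the model treats loci as independent within clusters. To distort the result, several would have to be close enough to remain in strong linkage disequilibrium. With 26 loci on 17 chromosomes and no more than three on each, only 9 to 13 of the 325 possible pairs even share a chromosome. Those pairs will typically be megabases apart, whereas associations in an outcrossing wild tree generally decay over kilobases. Even an occasional close pair would add only a little extra weight to one region, which is too little to create a geographically coherent cluster against the rest of the genome. She can use all 26 loci as planned.

She should report the overall differentiation with its confidence interval, the support for two clusters and a map of membership proportions. With about six trees per site, the regional pattern will be better estimated than any single comparison between sites. Her finding is weak structure across the sampled range, with one localized, genetically distinguishable group.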